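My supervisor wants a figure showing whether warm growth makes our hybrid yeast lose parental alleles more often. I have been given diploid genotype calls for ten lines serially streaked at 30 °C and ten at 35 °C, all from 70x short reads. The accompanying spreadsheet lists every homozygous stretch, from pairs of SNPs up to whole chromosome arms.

I can't simply total the rows. Shared alignment errors can make a few neighboring SNPs look homozygous despite good depth, so I might end up comparing miscalls. I'll plot only unmerged runs of ten or more SNPs and hold the others as unconfirmed.

Since ten is provisional, I'll also sequence complete tetrads from a few lines at each temperature. Genuine stretches should show one parent's allele in all four spores. My final minimum will be the lowest SNP count from which every tested stretch passes, applied equally to both groups.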